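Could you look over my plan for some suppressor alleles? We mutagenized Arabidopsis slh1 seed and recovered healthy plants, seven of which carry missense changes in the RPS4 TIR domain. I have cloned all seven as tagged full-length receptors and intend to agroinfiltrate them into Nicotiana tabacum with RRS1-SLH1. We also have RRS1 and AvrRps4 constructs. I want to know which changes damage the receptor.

Test every substitution in the TIR fragment expressed alone, as well as in your full-length clones. An overexpressed receptor pair can still kill tissue when its TIR domain is defective, so your current plan could pass damaged alleles as functional.

Put each change into RPS4 residues 1–250 with a C-terminal GFP tag. Infiltrate without partner or effector, with the wild-type fragment and GFP alone on the same leaf, and score at about three days. Run the full-length clones with RRS1-SLH1 and, separately, with RRS1 plus AvrRps4. Keep wild-type RRS1 out of the SLH1 mixture because it suppresses autoactivity. Immunoblot both formats before the tissue collapses.

Call an allele impaired if it accumulates normally but reproducibly gives less death in either format. Failure in both is strongest. If only the fragment fails, report a TIR signaling defect that the full-length assay does not detect. Only alleles active in both are candidate passengers.

The fragment might flag changes that plants tolerate, so include a neutral variant if possible, and check discordant alleles and candidate passengers by crossing.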